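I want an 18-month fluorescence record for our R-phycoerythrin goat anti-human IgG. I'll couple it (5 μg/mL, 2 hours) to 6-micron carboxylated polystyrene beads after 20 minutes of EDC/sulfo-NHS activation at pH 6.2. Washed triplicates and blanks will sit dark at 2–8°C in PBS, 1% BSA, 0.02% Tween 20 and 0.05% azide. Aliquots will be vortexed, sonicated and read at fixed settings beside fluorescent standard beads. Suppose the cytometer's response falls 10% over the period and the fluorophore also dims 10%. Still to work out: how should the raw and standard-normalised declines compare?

The cytometer reports light from each bead, which depends on the amount of attached phycoerythrin, its brightness and the instrument's response. Bead autofluorescence adds a little, which the blanks allow to be subtracted. Independent changes in the three main factors multiply.

Loss of conjugate would look just like dimming, and the standard beads would not correct for it. If the fluorophore did not fade at all, shedding a tenth of it would give the same record. However, the amide links are stable in cold PBS, washing with detergent removes much of the merely adsorbed protein, azide suppresses microbial degradation, and only withdrawn aliquots are sonicated. To matter, the loss would need to reach several percent. A small early loss is plausible, but there is no particular reason to expect it to dominate. Attributing an observed decline specifically to fading would need a separate measure of retained conjugate, though a record of bead fluorescence does not.

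Normalisation also requires that the standards remain stable and share the sample's instrument drift. Hard-dyed beads stored properly are generally much more stable than a protein fluorophore, and a change in laser power or detector gain affects both alike when they are read in the same channel. Their spectra differ, but this would matter mainly after a change in the filters or optics. Standards that themselves faded by 10% would hide the dimming entirely, which is unlikely for in-date material.

The raw, blank-subtracted signal should therefore fall to 0.90 × 0.90 = 0.81 of its starting value, a decline of 19%. The standards should fall to 0.90, so the normalised signal will be 0.81 ÷ 0.90 = 0.90, a decline of 10%. Normalisation removes the instrument's drift and preserves the real dimming, leaving the raw decline nine percentage points larger.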